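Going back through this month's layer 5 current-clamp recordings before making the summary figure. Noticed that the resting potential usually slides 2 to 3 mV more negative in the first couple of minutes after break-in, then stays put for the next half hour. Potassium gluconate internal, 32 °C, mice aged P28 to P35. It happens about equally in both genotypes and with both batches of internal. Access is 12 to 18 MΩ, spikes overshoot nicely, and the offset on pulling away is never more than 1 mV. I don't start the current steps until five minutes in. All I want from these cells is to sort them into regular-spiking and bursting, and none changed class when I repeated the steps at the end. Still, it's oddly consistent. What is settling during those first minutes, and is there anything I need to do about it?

That's almost certainly the cell equilibrating with your pipette solution, and you don't need to change anything. A shift of 2 to 3 mV that finishes within a couple of minutes is ordinary for whole-cell recording with potassium gluconate.

After break-in, small ions exchange quickly between pipette and soma, so potassium and chloride move towards the concentrations in your internal and their reversal potentials shift slightly. The small junction potential between pipette solution and cytoplasm also fades as they mix. The membrane may seal a little more tightly around the tip too, removing some depolarising leak. You can't separate these contributions from your recordings, but you don't need to. It's consistent because you impose the same solution on similar cells through similar pipettes.

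Your own checks cover the things that would matter. The stable potential and overshooting spikes argue against deterioration, the small final offset excludes meaningful electrode drift, and both genotypes behave alike. Dialysis can alter bursting over longer recordings, but none of your cells changed class when you repeated the steps.

Keep the five-minute wait and go ahead with the figure. If you report resting potential, use the settled value just before the steps, and state whether you corrected for the liquid junction potential between pipette and bath, a separate, fixed offset of typically around 15 mV with this kind of internal. For the methods, this would do: "Firing patterns were classified at least five minutes after break-in and were unchanged when retested at the end of the recording."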